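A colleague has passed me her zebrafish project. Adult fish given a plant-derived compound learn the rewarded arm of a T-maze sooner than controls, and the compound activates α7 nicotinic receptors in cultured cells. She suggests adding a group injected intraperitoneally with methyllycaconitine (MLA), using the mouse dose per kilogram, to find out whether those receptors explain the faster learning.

Before ordering fish, I should ask what unchanged learning would tell me. It would say very little. Even in mice, 10 mg/kg of MLA may leave roughly 85% of brain α7 receptors available, and some agonists aid memory while occupying under a fifth. I could end up rejecting the right mechanism.

Blocker selection therefore comes first, and brain occupancy should decide it. NS-6740 is my leading candidate because it can fill nearly all the sites in mouse brain. Still, the low MLA figure is weakly supported, experience differs among labs, and neither estimate necessarily transfers to fish. I'll check both drugs myself.

After validating an α7 radioligand in fish brain homogenate, I'll dose separate animals using the maze route and timing. I'll subtract nonspecific binding and calculate percent occupancy as 100 × (1 − treated/vehicle), varying the incubation time to catch dissociation.

A nearly saturating dose then goes against a low, dependable dose of our compound. I'll interpret the outcome only if the blocker stops a reference α7 agonist without itself altering swimming or learning.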